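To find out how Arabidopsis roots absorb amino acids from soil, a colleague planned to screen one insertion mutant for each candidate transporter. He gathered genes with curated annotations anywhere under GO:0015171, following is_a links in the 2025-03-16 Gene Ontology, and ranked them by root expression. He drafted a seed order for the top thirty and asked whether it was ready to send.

Hold the order until the contributing terms have been read. That release mistakenly makes glutamate-gated ion channels (GO:0004970) a kind of amino acid transporter, so plant glutamate receptor-like channels can qualify through perfectly good annotations. He could spend months growing mutants of proteins that conduct inorganic ions. He should compare each term's definition with his requirement that an amino acid cross the membrane, then discard GO:0004970, its descendants and any other misplaced branch. Next he should rebuild the candidates from direct annotations to the surviving terms, rank them again and order the seeds.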